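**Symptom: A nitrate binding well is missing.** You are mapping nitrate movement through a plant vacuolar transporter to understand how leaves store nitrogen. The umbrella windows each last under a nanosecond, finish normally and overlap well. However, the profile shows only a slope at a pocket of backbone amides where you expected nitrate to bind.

**Possible cause:** A slowly rotating side chain can reposition a coordinating amide without touching nitrate. Short windows then mix rotamers arbitrarily, hiding the well despite good overlap.

**Remedy:** Plot every pocket residue's torsions by window. For any that switch rarely or track occupancy, rebuild the profile once per rotamer, restraining that dihedral identically throughout and analyzing each set separately. Next, calculate the torsion's free-energy profile at each fixed nitrate occupancy, including empty. Bound nitrate should favor whichever rotamer deepens its well. Label the nitrate profiles by rotamer, since their zeros are unrelated.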